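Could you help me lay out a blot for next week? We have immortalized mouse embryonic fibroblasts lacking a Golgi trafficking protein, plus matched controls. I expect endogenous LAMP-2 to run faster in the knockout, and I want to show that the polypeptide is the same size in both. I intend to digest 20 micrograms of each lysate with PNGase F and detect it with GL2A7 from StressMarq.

Test GL2A7 on a digest of your control lysate before setting up the comparison. With these cells and this antibody, PNGase F leaves an empty lane where you expect the core, and two empty lanes cannot show that two polypeptides match. Other labs' outcomes vary, so let your own pilot decide.

Prepare two 40-microgram portions of control lysate. Give both the same denaturation, buffers and incubation, following the enzyme supplier's instructions, but withhold PNGase F from one. Divide each between two lanes, so that you can probe one pair with GL2A7 and the other for LAMP-1 with C54H11.

Examine LAMP-1 and the no-enzyme lanes first. You need a shifted LAMP-1 band in the digest and the usual broad LAMP-2 band without enzyme. If either is missing, repair the digestion or blotting procedure.

Next, examine digested LAMP-2. A band around 40-50 kDa means that GL2A7 will serve. If that is the only signal missing, obtain an antibody validated on deglycosylated mouse LAMP-2, ideally one recognizing your isoform's cytoplasmic tail. Put it through the same pilot, because a new antibody may not help if the protein is being lost.

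To judge a candidate band, multiply the number of residues in the mature polypeptide by 0.11 kDa. Allow some extra mass for O-glycans, which PNGase F leaves behind.

Meanwhile, use GL2A7 on undigested lysates to look for your predicted mobility difference. Endo H is also workable for comparing maturation, though it hasn't been shown to be better. A larger shift would suggest less Golgi processing, but complex glycans stay attached, so it won't give you the mature protein's core size.

Once you have an antibody that shows the core, run both genotypes side by side with their mocks and the LAMP-1 control, and base your size claim on that blot.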